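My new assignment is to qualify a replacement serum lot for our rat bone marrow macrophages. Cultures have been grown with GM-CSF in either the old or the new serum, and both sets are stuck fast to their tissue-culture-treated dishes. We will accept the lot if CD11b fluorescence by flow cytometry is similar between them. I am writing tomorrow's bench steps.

I mustn't warm Accutase to hurry these cells off. That can weaken CD11b staining in mouse macrophages, and uneven losses here could make me misjudge the serum. I'll allow ten minutes at room temperature, collect into cold medium containing 10% serum, and gently scrape the remaining cells into the same pool. The mouse evidence is sparse and rat cells need their own check, so I'll also scrape sister dishes after 15 minutes of EDTA on ice. If Accutase leaves live cells dimmer beyond replicate variation, I'll digest more briefly or use EDTA.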